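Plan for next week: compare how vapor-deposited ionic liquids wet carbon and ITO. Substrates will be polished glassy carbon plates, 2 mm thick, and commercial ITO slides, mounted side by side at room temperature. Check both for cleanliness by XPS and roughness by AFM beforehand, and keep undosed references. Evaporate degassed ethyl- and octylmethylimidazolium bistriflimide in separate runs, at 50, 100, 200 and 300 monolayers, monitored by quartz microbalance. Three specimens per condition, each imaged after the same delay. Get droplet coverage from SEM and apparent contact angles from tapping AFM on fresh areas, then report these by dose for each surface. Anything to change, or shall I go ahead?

Starting at the source, these bistriflimide salts evaporate largely as intact ion pairs at sensible cell temperatures, and degassing removes water and volatiles that would otherwise contribute to the early deposit. Separate runs keep the two liquids apart. The microbalance gives a nominal dose, but any calibration error is shared by substrates mounted side by side, so it shouldn't create a difference between carbon and ITO.

Once the liquid lands, it has few ways to leave. Its vapor pressure at room temperature is negligible, so it will stay through the delay and the SEM vacuum. Soaking into the substrate would be a serious concern with porous carbon or carbon tape, where lost liquid could look like altered wetting. Polished glassy carbon has essentially no open porosity, and ITO on glass is likewise dense. Polishing scratches and residues could pin or redirect droplets, but your AFM and XPS already characterize those.

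On the surface, the liquid can divide between droplets and a thin layer between them. A molecular layer would hold little of a 50 to 300 monolayer dose, and the apparent angle on top of it is still a meaningful description of wetting. At higher doses, droplets may merge into patches or a continuous film, leaving no angle to measure. That would itself be a wetting result, and with tens to hundreds of nanometers deposited, the dose series, AFM topography and undosed references should let you distinguish it from bare substrate.

Droplets can also coarsen or take up moisture after deposition, but the common delay keeps those opportunities comparable. The electron beam can alter ionic liquids, which is why your use of fresh areas for AFM matters, and both substrates conduct well enough to limit charging. Tapping can deform a droplet somewhat, but you are reporting apparent angles, with coverage as a second measure and three specimens to show the scatter.

I see no likely loss or transformation of the liquid that would defeat this comparison. Go ahead next week as planned.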